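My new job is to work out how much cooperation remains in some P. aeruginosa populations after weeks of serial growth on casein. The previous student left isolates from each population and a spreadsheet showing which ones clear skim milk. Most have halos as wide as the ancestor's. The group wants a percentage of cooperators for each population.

Those halos come mainly from LasB, but feeding on casein also takes a secreted aminopeptidase. Mutants lacking RpoS clear milk while freeloading on that second enzyme, so I could be misclassifying up to a quarter of a population.

I will replicate everything, with wild-type and rpoS controls, onto ammonium-free M9 containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate. Clearing isolates that barely grow or fail after 24 hours at 37°C become provisional cheaters. This proxy is only lightly tested, so I will check both passes and failures by sequencing, solitary casein growth and competition.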